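When enzyme-coated zeolite particles lose activity, it is easy to declare the enzyme dead. It may merely have left. The peptide holding it binds reversibly, and after mild crosslinking a releasing solution can still carry off working enzyme, which is found by assaying the liquid.

Sparse macrophages on a stained embryonic brain surface invite a similar mistake. The cells were there, but with no surrounding tissue they came away during preparation, possibly in rinsing or transfer. In both examples, weakly held material changes place, and the final measurement misrepresents the starting surface.

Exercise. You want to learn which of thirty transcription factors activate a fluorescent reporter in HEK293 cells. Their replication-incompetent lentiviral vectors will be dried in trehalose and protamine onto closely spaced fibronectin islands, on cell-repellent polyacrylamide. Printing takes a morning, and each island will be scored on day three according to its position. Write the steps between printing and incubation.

Solution. First identify what is weakly held. Dried vector resembles the bound enzyme, and newly settled cells resemble the exposed macrophages. Washing might move either, although this has not been demonstrated. Because the islands are close together, what one loses another could gain, and an inactive factor beside an activator would be scored as a hit.

The enzyme is secured by stronger crosslinking and the macrophages by agarose, but your vector has to enter living cells. What helps here is avoiding disturbance. On these arrays, a rinse before seeding or after attachment can increase cross-contamination, while vector left alone stays largely on its island.

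Hold the printed dish on ice and seed it that day, unrinsed, gently adding cells in complete medium at about 40% confluence. Let it stand for 30 minutes at room temperature. Do not remove unattached cells, which cannot grow on the repellent gel. Move the dish smoothly to 37 °C and 5% CO₂ in the same medium.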